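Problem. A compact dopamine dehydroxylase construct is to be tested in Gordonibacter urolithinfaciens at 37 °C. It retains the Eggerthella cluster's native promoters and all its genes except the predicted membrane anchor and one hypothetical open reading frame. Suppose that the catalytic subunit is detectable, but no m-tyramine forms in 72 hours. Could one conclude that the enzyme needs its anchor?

Solution. Two things have been removed, and the blame is falling on the one with the more persuasive name. Yet calling a gene hypothetical describes our ignorance of it. Whenever unexplained parts are treated as inert, the effects of losing them get credited to something familiar.

Here the familiar part is the anchor, dadhC, and the unexplained one is dadhE. The proposed conclusion would declare the wrong gene essential. In this host, activity survives the loss of dadhC alone and disappears with the loss of dadhE alone. Detectable but inactive protein fits that loss, and probably reflects defective maturation or electron transfer.

Necessity in this cluster cannot be read from annotation. All five of dadhD–H are required, including a helicase-domain gene that looks just as expendable as dadhE. The experiment should begin with the full co-induced cluster and its regulators, dadhA–I, dadR and dadS, shown to be active by LC–MS/MS. Delete one gene at a time from that construct, measuring both protein and product. Combine only those deletions that are tolerated singly, and test the combined construct again.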